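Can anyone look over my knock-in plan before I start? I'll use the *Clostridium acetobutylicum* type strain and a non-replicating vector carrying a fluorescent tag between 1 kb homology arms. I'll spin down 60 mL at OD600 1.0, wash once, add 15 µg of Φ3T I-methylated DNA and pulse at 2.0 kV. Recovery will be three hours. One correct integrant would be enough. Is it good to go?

**Best answer:** Wanting one clone sounds undemanding, but you're seeking a rare event in cells that have grown for quite a while. When only a tiny share of DNA deliveries can succeed, anything that lowers uptake may turn a few colonies into none, and culture age can be such a factor.

Your vector has to recombine to survive. Even highly competent cells give only a dozen or two integrants, so an OD600 1.0 batch may well give nothing, and you'd be tempted to redesign perfectly good arms.

I'd catch the culture at OD600 0.2–0.25. Put 10 mL of vigorously growing starter into 310 mL of 2×YTG, about five times your planned volume, and don't wait for a bigger pellet. Wash twice in ice-cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%. Use 590 µL per 4 mm cuvette, and recover for at least four hours. Spare cells reportedly keep at −80°C.

The idea that younger cells take up DNA better is untested, and the large gain hasn't appeared in every lab. Check yours by pulsing one aliquot with a methylated replicating plasmid. You're hoping for around a million transformants per microgram. If you get nearer a thousand, recheck harvest density and methylation before changing the construct.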